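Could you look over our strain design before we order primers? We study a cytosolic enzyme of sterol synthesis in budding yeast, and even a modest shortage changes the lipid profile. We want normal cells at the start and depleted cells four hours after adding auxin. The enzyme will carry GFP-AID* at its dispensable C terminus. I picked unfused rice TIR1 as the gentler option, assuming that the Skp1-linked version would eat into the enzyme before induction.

I would switch to Skp1-TIR1. Although tethering sounds as if it should make the receptor more aggressive, in budding yeast the fusion tends to be slower and to spare the baseline. Unfused TIR1 can remove roughly a third of a target without auxin, which would spoil your starting lipid profile. The fusion needs about three hours for a cytosolic target, and you have four.

1. Express it from a medium-strength promoter, since strong expression encourages basal degradation.
2. Build the same tagged strain without a receptor. Using background-subtracted fluorescence without auxin, calculate leak as 1 − F(receptor)/F(no receptor).
3. Give both strains 1 mM NAA in early log phase and track F(t)/F(0) for four hours. The control reveals any dimming unrelated to the receptor.
4. Compare lipids in uninduced tagged cells and the untagged parent. A tag can disturb an enzyme even when growth looks healthy.

Support for this ranking is narrow and comes from fluorescent reporters, so carry an unfused TIR1 strain through steps 2 and 3 as a check.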